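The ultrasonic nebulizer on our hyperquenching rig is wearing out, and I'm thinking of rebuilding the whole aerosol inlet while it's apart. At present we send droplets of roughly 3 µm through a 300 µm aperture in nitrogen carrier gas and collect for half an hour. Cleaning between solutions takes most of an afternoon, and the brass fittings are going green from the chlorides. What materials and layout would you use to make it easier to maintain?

I would build a short, removable inlet from PFA and PEEK, with the solution isolated from the transducer, and make two sets of wetted parts. Changing solutions then becomes a quick swap while the other set soaks.

1. Use a nebulizer that drives a replaceable cup or thin membrane through a water bath, so salt never touches the transducer. Match your present frequency, probably around 1.7 to 3 MHz, since it largely sets droplet size. Hold the bath near 20 °C to keep the output steady for half an hour.
2. Replace all wetted brass with PFA or PEEK fittings and FKM or EPDM seals. Even 316 stainless steel can pit under drying chloride deposits, so use titanium where you need metal.
3. Put a small glass settling bottle after the nebulizer to catch large drops. Follow it with a short, smooth tube of about 6 to 10 mm bore that slopes back to the bottle, avoiding elbows and dead ends.
4. Mount a replaceable 300 µm aperture disc, ideally platinum-iridium, under a screw cap with an O-ring. Keep its thickness, profile and distance from the cryoplate unchanged, because these affect droplet impact and cooling.
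5. Keep the nitrogen filter and flow controller on the dry side, and provide a vented overflow. That aperture draws roughly 0.8 L/min from atmospheric pressure into vacuum, so falling flow is a useful sign of clogging.
6. Add a dry nitrogen bypass and a full-bore isolation valve, so you can remove the wet parts without frosting the cryoplate.

After each run, nebulize pure water for five minutes with the cryoplate isolated, then rinse the parts until the rinse conductivity matches fresh water. If charged droplets collect on the plastic, substitute a grounded titanium tube. Glass is a cheaper choice if you want to see deposits.

Before dismantling, record the flow, chamber pressure and deposit mass. Then commission with pure water and compare the crystalline fraction by diffraction or calorimetry.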